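A fly "brain" driver is meant to let researchers activate chosen brain cells. Activation can raise sleep and then lower it, as though the fly were compensating. Yet the drop can depend on other labelled cells, probably in the nerve cord.

Fluorescent bacterial capsule sugars are meant to pick out B cells that recognise them. Other B cells also stain, probably through general sugar-binding receptors, and swell the count. Both tools reach more cells than their names admit.

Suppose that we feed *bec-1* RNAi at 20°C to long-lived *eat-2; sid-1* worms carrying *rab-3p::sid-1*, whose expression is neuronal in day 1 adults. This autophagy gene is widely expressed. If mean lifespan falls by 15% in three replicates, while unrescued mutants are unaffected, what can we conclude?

One promoter defines the tissue here, at ages beyond its validation. Whenever a selector is used like that, unnoticed cells can have their effects credited to the intended ones.

| Tool | Intended cells | Extra cells |
|---|---|---|
| Driver | Brain neurons | Probably cord neurons |
| Sugar probe | Specific B cells | Other B cells |
| *rab-3* promoter | Neurons | Aging intestine |

The error would exaggerate the neurons' role. Unrescued mutants cannot expose it, because they lack the transgene responsible.

Unlike the other two problems, this one appears with age: *rab-3* transgenes can express in intestine from about adult day 5, and *rab-3p::sid-1* worms can respond to intestinal RNAi. Measure reporter silencing in both tissues on days 1, 5 and 10, and knock down *bec-1* in intestine using *nhx-2p::rde-1* rescue. For now, conclude that the gene is needed in neurons, intestine or both.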